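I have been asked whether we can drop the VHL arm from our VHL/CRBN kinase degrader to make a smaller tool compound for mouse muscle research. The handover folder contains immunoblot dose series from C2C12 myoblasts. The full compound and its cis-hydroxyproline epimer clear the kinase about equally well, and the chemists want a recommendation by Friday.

I can't recommend trimming yet. The epimer might accumulate better, letting extra CRBN-driven degradation conceal a large loss from VHL. I need to titrate the intact parent in matched wild-type and Vhl-knockout myoblasts. Slower or less potent degradation in the knockout would mean that the arm earns its place. I'll also measure CRBN tracer displacement for both compounds and divide each live-cell IC50 by its lysate IC50. If the lysate values agree, a lower ratio for the epimer points to higher exposure. Until then, my answer is that VHL's role remains undetermined.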